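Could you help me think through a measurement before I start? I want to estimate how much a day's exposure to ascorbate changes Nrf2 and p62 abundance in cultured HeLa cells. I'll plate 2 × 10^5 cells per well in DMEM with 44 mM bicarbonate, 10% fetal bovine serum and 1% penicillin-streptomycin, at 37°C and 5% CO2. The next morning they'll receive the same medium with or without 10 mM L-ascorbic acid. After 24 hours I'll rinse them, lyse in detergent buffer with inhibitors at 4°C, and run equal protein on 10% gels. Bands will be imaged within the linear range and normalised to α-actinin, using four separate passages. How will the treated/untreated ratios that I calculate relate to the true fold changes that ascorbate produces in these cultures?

Your ratios should be fair estimates of the true fold changes in the cells attached at 24 hours, within ordinary blotting error. As a rough guide, four passages should reveal a twofold change, while a 20% change may be lost in the scatter.

Adding 10 mM of a free acid made me wonder whether you would really be measuring a response to low pH. However, it consumes only about 10 mM of your 44 mM bicarbonate. Once the extra CO2 has escaped and the medium has equilibrated in the incubator, the pH will be roughly 0.1 unit below the control, at around 7.5. That is too little to be a likely driver of either protein. Ascorbate at this dose also generates hydrogen peroxide in medium, but the resulting stress is part of what it does to these cultures, and so belongs in your result.

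Cold lysis with inhibitors limits the loss of short-lived Nrf2, equal protein loading allows for differences in cell number, and imaging in the linear range keeps signal proportional to amount. You will find p62 near 62 kDa, while Nrf2 and α-actinin both run near 100 kDa, so read those two in separate fluorescence channels or on parallel blots. Calculate the normalised treated/untreated ratio within each passage, and report the geometric mean of the four with its confidence interval.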